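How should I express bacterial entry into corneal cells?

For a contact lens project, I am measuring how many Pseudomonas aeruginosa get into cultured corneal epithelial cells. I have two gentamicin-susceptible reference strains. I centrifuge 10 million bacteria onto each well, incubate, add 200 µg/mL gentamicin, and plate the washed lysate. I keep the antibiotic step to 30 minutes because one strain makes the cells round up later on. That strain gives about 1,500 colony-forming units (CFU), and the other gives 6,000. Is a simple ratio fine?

Best answer: A ratio will work once you have shown that both counts represent bacteria inside intact cells. Yours amount to 0.015% and 0.06% of input, so an antibiotic step that was 99.9% effective could leave enough external bacteria to account for either. A susceptibility result describes overnight growth inhibition and does not promise complete killing in half an hour.

1. Give most of your effort to the dose. For each strain, suspend 10 million bacteria in your assay medium with no cells. Test your present concentration alongside 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C.

2. Wash the bacteria free of drug and plate the whole sample, since an aliquot can miss rare survivors. Use the lowest concentration that gives zero colonies for both strains on separate days. Bordetella bronchiseptica can require around 1 mg/mL on this schedule, but that number may not carry over to Pseudomonas. If nothing clears the inoculum, test a longer exposure.

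3. Infect with both strains without centrifugation. Pressing cytotoxic bacteria onto cells speeds injury, and gentamicin then enters and kills the internal population. Your cell-rounding strain could look poorly invasive for that reason alone.

4. At the end of the antibiotic step, assay the medium for lactate dehydrogenase. Lower the inoculum or shorten the infection until it is no higher than in uninfected wells.

5. Rinse the monolayers, lyse them with 0.5% Triton X-100, and plate. Express each result as 100 × recovered CFU / input CFU.

6. Estimate the external contribution as input CFU times the fraction surviving without cells. Accept the run only if this is far smaller than your lower count.

You can then take the ratio of the two percentages. Back it up with imaging that labels surface and internal bacteria differently, as a high dose might affect organisms even within healthy cells.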